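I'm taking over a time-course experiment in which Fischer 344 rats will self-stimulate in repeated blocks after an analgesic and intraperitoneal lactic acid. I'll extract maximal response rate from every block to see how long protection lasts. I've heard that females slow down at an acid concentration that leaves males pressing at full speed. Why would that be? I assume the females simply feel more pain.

My assumption goes beyond what is known. The effect is that 1.8% lowers maximal rate in females of this strain but not males, who show a similar drop at 5.4%. Females may be more prone to behavioral depression from inflammation, or the sexes may express similar pain differently. Neither explanation is settled. Males aren't untouched at 1.8%, either: they need a higher frequency to reach half-maximal responding.

Whatever the reason, I can't time protection without a deficit. Results also vary between labs, so I'll check ours. After baselines stabilize, a few rats per sex will get saline, 0.9% and then 1.8%, at 1 ml/kg on different days, with both measures followed across blocks. I'll go up gradually only where necessary. Females won't get 5.4%, since the little evidence available suggests weeks of depression. No rat gets retested until its original baseline is back.

If one concentration gives both sexes a similar, partial drop that resolves, I'll use it. If not, I'll try matching the drops with two concentrations and fit separate time courses for males and females.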